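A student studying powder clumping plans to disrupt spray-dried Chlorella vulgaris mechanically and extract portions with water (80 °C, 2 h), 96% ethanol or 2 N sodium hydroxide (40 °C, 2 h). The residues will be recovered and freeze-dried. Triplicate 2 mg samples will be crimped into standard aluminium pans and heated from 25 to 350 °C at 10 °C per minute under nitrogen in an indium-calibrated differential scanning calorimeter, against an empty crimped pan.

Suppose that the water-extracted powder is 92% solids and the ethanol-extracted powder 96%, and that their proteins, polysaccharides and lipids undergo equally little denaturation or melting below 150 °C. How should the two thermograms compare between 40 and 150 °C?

Standard crimped pans work well for dry, nonvolatile materials whose mass stays constant during heating. They aren't hermetic, and your powders contain moisture that will escape into the nitrogen over the range you want to compare.

Taking the non-solid fraction as water, 2 mg of the water-extracted powder holds 0.16 mg and the ethanol-extracted powder 0.08 mg. At roughly 2.3 J per mg, evaporation absorbs about 0.37 and 0.18 J, or 180 and 90 J per gram of powder. Protein denaturation would typically contribute only a few joules per gram, and less under your assumption. Evaporation will therefore dominate and could easily hide a glass transition relevant to clumping. The empty reference pan cancels none of it.

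Both thermograms should show a broad endotherm, probably peaking somewhere around 60 to 110 °C, with roughly twice the area for the water-extracted powder. That difference reflects residual moisture, so it shouldn't be read as different protein, polysaccharide or lipid transitions. The student can confirm this by thermogravimetry, or by heating to 150 °C, cooling and rescanning, when the hump should largely disappear. To study clumping, equilibrate the powders at the same humidity and use hermetic pans within their pressure rating.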